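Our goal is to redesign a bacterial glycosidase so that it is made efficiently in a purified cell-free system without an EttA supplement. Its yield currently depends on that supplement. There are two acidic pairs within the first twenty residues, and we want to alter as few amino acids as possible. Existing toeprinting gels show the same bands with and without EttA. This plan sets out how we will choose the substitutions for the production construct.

The choice depends on locating the rescue site, and the existing gels exclude neither pair. Acidic nascent peptides can destabilise ribosomes, which probably leave the mRNA before they can give a toeprint. We will therefore try to capture them with EttA-EQ2. With both catalytic Walker B glutamates replaced by glutamine, it enters an empty E site and cannot hydrolyse ATP to depart.

1. We will purify active EttA and EttA-EQ2, keeping the mutant repressed until induction because it arrests growth.
2. We will prepare the native template and a control for each pair, with its acidic residues changed to asparagine or glutamine.
3. Every template will receive buffer, active EttA or EttA-EQ2 in separate reactions, initially at 5 µM protein. The mutant will hold some ribosomes at initiation, while others can reach the motif. If it gives only a start band, we will titrate it down.
4. Each template will also have a retapamulin initiation marker, a ribosome-free control and a sequencing ladder. P-site codons will be assigned about 15–16 nucleotides upstream of the stops.
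5. A pair will be shortlisted when neutralising it removes an internal band under the same treatment. This requirement is essential because EttA-EQ2 itself inhibits translation.
6. A qualifying band seen with the mutant but missing with buffer will be read as a probable unstable complex. A weaker band with active EttA is compatible with rescue. Any buffer band cleared by active EttA will be read as a rescued stable stall.
7. We will test single substitutions in a reporter with and without EttA, since the mapped codon may only neighbour the causal residue.

The production construct will carry the smallest change that gives good unsupplemented yield and preserves enzyme activity. Evidence for trapping is qualitative and narrow, so the reporter will decide. We will not claim drop-off without a separate test, such as detecting released peptidyl-tRNA.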